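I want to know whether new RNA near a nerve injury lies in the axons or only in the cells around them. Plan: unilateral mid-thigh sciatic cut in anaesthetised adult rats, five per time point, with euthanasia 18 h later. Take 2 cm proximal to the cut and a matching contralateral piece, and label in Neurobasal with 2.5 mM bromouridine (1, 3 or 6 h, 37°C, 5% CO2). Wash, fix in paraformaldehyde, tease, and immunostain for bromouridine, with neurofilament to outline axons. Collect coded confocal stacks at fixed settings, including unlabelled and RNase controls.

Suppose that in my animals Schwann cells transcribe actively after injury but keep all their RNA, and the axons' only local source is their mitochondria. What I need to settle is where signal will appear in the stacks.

Let's check supply first. A millilitre of medium holds 2.5 µmol of bromouridine, against roughly tens of nanomoles of uridine in the segment's entire RNA, so we won't run out. Diffusion across a radius of about 0.6 mm takes tens of minutes, but the perineurium slows entry and central oxygen may be marginal. We should expect the best labelling near the cut ends and surface, especially at one hour.

Could culture itself put labelled RNA into axons? Excision injures both pieces, so the contralateral nerve isn't entirely naive. But the neuronal nuclei are gone before label arrives, and we've stipulated that Schwann cells keep their RNA. Free bromouridine washes out. Culture could change intensities, but it offers no substantial new axonal source.

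Now we compare sizes. Large axons are roughly 5 to 10 µm across, against an axial resolution near 1 µm, so their centres are resolvable. Thin axons and nodal constrictions can pick up glow from Schwann cytoplasm, so we judge single sections and orthogonal views. Mitochondria occupy only a few percent of axoplasm, but they incorporate bromouridine and can give detectable spots within an hour or so.

We therefore expect bright Schwann nuclei and nucleoli first, then increasing cytoplasmic signal at three and six hours, around the nucleus, along the outer cytoplasmic bands and at incisures and paranodes. Other resident cells will label too. Axoplasm should stay near background except for faint, discrete mitochondrial puncta, probably concentrated where mitochondria accumulate near the injured tip. A mitochondrial co-stain such as TOM20 would confirm their identity, since RNase sensitivity alone cannot distinguish them from transferred RNA.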